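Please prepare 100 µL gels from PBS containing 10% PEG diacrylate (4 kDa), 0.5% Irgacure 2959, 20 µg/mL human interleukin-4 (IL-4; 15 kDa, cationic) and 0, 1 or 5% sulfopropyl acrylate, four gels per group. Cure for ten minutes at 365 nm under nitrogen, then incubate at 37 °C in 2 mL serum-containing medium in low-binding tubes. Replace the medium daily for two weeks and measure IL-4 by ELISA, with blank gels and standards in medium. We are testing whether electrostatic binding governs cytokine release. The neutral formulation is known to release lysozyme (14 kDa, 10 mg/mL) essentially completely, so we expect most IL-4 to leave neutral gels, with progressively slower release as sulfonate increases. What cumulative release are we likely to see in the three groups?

Each gel contains 2 µg of IL-4, so even 1% release into 2 mL gives 10 ng/mL, ample for ELISA. Serum and low-binding tubes limit adsorption, and daily replacement maintains sink conditions. Lysozyme's release suggests that the mesh will pass a protein of this size.

However, that comparison also assumes that both proteins survive curing equally well. Lysozyme was present at about 700 µM, whereas IL-4 is at 1.3 µM, alongside 22 mM initiator and about 50 mM acrylate groups. Cleaving just 1% of the initiator would generate hundreds of radicals per IL-4 molecule. Acrylates will consume most of them, but the growing chains are themselves radicals that can modify or tether protein. Damage to 10 µM protein would go unnoticed with lysozyme, yet exceeds the entire IL-4 load several times over. Losses need not be a fixed amount, but complete lysozyme release clearly cannot establish IL-4 survival, especially with no carrier protein present during curing.

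Tethered IL-4 would stay in the gel, and damaged IL-4 might escape ELISA detection. Both would resemble electrostatic retention, and neither blank gels nor standards would reveal them. Moreover, 5% sulfopropyl acrylate adds roughly 200 mM acrylate, changing the curing chemistry, so the loss cannot be assumed equal across groups.

I would therefore expect low, early plateaus in all three groups, plausibly well under half the load even in neutral gels. Sulfonate may reduce release further, but neither the percentages nor the cause of that ordering would be secure.

I recommend curing and washing the gels first, then loading IL-4 by diffusion. Because charge will affect uptake, measure what remains in the loading solution and rinses, and express release against each gel's actual load.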